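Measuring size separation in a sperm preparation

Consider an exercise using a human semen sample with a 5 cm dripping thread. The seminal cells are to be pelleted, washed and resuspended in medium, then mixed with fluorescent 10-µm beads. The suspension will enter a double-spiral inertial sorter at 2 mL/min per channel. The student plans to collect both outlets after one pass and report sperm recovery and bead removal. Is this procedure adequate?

The cells are washed before they reach the chip. The thread length therefore describes a fluid that has been removed, and the particles will be traveling in ordinary medium. Under these conditions, the sorter separates sperm from 10-µm beads well in one pass at the stated flow.

The same thread length would matter if the semen were merely diluted. In unwashed, highly viscous semen, even a 50-fold dilution leaves most of these beads exiting with the normally focused sperm on the first pass. Such a sample needs about four passes, with the outer output reloaded and the inner output discarded each time. Applying that schedule to the washed suspension would take longer and lose some sperm to correct a problem that it does not have.

To complete the exercise, count sperm and beads in each collection and correct for its volume. Express sperm recovery as the outer outlet's share of all collected sperm, and bead removal as the inner outlet's share of all collected beads. The student should proceed with the single pass as planned.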